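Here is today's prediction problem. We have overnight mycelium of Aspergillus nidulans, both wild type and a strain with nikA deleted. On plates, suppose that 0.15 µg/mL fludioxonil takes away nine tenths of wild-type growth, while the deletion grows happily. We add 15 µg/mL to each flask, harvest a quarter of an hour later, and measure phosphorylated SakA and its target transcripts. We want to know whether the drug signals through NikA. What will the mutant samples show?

Many of you will say nothing, because the mutant is resistant. But divide fifteen by 0.15. We have added a hundred times the IC90, the dose giving ninety percent inhibition. That much drug can get into the pathway without NikA, by a route we don't yet understand. So I would predict a real response, with weaker transcript induction than in wild type. And if those were your only flasks, you might decide that NikA hardly matters.

Set up vehicle, 0.15, 1.5 and 15 for each strain instead. At one and ten times the IC90, I would expect wild type to respond while the mutant stays at its own baseline. Check that baseline, because resting phosphorylation may already be high. Add an osmotic shock to show that the mutant's pathway still works.

Now judge NikA at the lowest doses that clearly switch on wild type, and quote the range with your conclusion. Please don't memorize one hundred as a threshold. Change the species, medium, culture age or timing, and you must titrate again.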